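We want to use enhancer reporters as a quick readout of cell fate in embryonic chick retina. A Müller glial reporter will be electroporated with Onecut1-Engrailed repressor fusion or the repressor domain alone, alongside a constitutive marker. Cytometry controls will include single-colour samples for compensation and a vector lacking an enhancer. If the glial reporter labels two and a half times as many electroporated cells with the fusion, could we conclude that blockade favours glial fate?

Bleed-through from the marker is what most people would query, and your single-colour samples let you correct it.

The larger issue is that one indicator is standing in for one outcome, under a treatment that might turn up indicators of many outcomes. Whenever that happens, the story depends on which indicator you happened to pick. Each, viewed alone, seems to show a preference.

You picked a glial enhancer, so a general increase would look like a turn towards glia. Had you picked a bipolar enhancer, you might be proposing a turn towards bipolar cells. The result would overstate the evidence for a fate change, and might not reflect new glia at all.

Onecut1-Engrailed can raise enhancers of unrelated cell types approximately 2- to 4-fold over the repressor domain in this tissue. A vector without an enhancer can remain nearly silent meanwhile. The fusion may activate reporters nonspecifically or promote differentiation generally, and neither would amount to a preference for glia.

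Test that bipolar enhancer too, with other unrelated enhancers if available, in the same backbone and with each effector. Avoid rod and cone elements as references, since Onecut1 influences those fates. Make sure the references yield countable cells, and use their measured fold changes, because the range I quoted has little evidence behind it. Before pursuing glial fate with independent markers, require the glial reporter to rise significantly, and by a clearly greater factor than the references, in two separate experiments.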